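Picture a probe a few micrometres wide, pressing its way along an artery's lining. Only some spots have a detectable sugar coat. Tell the software that all of them do, and it obligingly reports short coats and stiff cells on the bare ones. You conclude that the coat has thinned, when really it covers less ground.

Now picture a fly's eye, whose pigment reports gene silencing. You assume that two unsilenced reporter copies give double the colour of one. At some insertion sites they give far more, and nobody knows why. Against your low baseline, real silencing disappears.

The biology is unrelated, but each time we declared something that we should have measured, and the answer inherited our mistake.

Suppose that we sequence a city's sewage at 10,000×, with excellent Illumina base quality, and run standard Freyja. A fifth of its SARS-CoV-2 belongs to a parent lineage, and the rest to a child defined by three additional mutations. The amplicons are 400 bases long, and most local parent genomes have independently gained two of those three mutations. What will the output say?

What have we declared this time? That each lineage matches one barcode. That is our universal coat, our assumed doubling. The altered parents are the bare patches, and only the abundances can move to accommodate them. At two of three informative sites, nearly every read looks like the child. So expect too little parent, possibly none, perhaps with a beautifully narrow interval.

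Barcodes misallocate abundance when circulating genomes share a neighbour's mutations. Sequencing deeper measures the same mismatch more precisely, and bootstrapping merely resamples it. Unlike the fly worker, we have no single baseline to remeasure, so we must let the reads choose among many. Take the complete mutation-annotated tree for the period, have WEPP select about 5,000 candidate haplotypes, and fit and prune them. Only then add up parent and child.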